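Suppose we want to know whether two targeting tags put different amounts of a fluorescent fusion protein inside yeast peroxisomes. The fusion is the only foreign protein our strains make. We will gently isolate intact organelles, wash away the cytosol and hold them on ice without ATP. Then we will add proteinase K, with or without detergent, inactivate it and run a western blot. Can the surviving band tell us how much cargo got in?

We normally read a surviving band as imported cargo, and that reading can fail when import races TEV protease in living yeast. There, at least for one reporter judged by eye, fast and slow tags can look equally cleaved although imaging separates them.

But notice when our protease arrives. Import has already stopped, so there is no race, and an intact membrane shields whatever is inside. Check as usual that detergent makes the band digestible, and normalize for organelle recovery. Then go ahead and compare the protected bands.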